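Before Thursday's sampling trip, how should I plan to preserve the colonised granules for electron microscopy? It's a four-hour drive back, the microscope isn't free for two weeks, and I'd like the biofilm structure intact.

Fix the granules on site, as soon as they come out, and keep them cold and wet until processing. Assuming this is for conventional SEM, I'd use 2.5% EM-grade glutaraldehyde in 0.1 M phosphate buffer at pH 7.2. Cacodylate is better if the water is very hard, because it avoids phosphate precipitates, but it contains arsenic.

On Wednesday, fill labelled screw-cap vials in a fume hood and refrigerate them. Take spares, secondary containment, nitrile gloves, eye protection and a waste bottle, and open the vials only with good ventilation.

At the site, lift a few granules with a spatula, dip them gently in buffer and submerge them in at least ten times their volume of fixative. Take two or three vials per location, filled nearly to the top to limit sloshing. Pad them in a cool box away from direct contact with ice packs, since freezing wrecks the structure.

Leave them overnight at 4 °C, then rinse three times for ten minutes in buffer, exchanging the liquid without moving the granules. They will keep for two weeks refrigerated in buffer with about 0.5% glutaraldehyde.

A couple of days before imaging, rinse again and, if the facility offers it, post-fix in 1% osmium tetroxide for an hour. Dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, about 15 minutes each. Critical point dry, mount and sputter coat, then store in a desiccator. HMDS is a good substitute if there is no dryer.

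Drying shrinks the slime matrix into strands, so if that is your main interest, add 0.15% Alcian blue to a duplicate set's fixative or ask about environmental SEM. TEM needs resin embedding instead of drying, so check the protocol with the facility before Thursday. Process some unused granules too, as bare surfaces can look surprisingly biological.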